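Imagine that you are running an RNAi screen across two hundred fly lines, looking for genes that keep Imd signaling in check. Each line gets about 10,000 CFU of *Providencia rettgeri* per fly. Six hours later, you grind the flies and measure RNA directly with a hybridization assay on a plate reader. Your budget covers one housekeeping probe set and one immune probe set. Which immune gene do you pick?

Pick *Attacin D*, normalize it to the housekeeping signal, and rank lines against infected controls. Many of you wanted Diptericin, but at this dose and hour it can score a real hit as perfectly normal. What about *Defensin*? Toll also feeds it in this infection, so you could lose repressors that act on Relish-only transcription. Change the stimulus, and even *Attacin D* can acquire that shared input. Experience across labs is uneven, so pilot the plate with *pirk* mutants and make sure they stand out before you screen.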